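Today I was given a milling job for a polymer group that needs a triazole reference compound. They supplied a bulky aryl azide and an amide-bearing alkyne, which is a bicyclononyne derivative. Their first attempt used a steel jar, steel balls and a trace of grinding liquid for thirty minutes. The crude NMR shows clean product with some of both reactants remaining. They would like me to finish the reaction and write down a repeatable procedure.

Does this need help with copper activation? That question arises when a bulky azide and a terminal alkyne, such as a propiolamide, rely on copper mesh. In that setting, a short run without sodium ascorbate can badly understate the yield. Bicyclononyne, however, is a strained cyclic alkyne that reacts with azides without a catalyst. There is no copper here for ascorbate to act on, so an ordinary time course is the right approach.

I will confirm the azide's thermal and impact stability, check both reactants' purity, and mill a shielded, milligram-scale batch at close to equal stoichiometry under their conditions. At thirty minutes, one hour and two hours, I will measure product and remaining alkyne by NMR against an internal standard. Each spectrum must be taken promptly because this reaction continues in solution.

If conversion is still increasing, I will keep going. If one reactant runs out first, I will correct the ratio. Then I will rinse out the jar, purify the triazole and repeat the batch to confirm the procedure.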